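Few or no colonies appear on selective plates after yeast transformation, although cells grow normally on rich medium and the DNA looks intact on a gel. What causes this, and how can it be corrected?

The likeliest cause is low transformation efficiency, usually from overgrown cells, old PEG or poorly denatured carrier DNA. Next come incorrect selection and DNA that cannot replicate or integrate. To distinguish them, transform 100 ng of a proven plasmid with the same marker alongside your DNA and a no-DNA control, and streak a strain carrying that marker on the same plates.

If the streak grows but both transformations fail, fix the procedure. For lithium acetate transformation of S. cerevisiae, harvest at an OD600 of 0.6 to 1.0 after two doublings. Use fresh 50% PEG 3350, since evaporation changes its concentration, and boil the carrier for five minutes before chilling it. Heat shock at 42 °C for 30 to 40 minutes, less for sensitive strains, and resuspend gently. Antibiotic markers need two to four hours of recovery in YPD before plating.

If the streak fails, remake the plates, checking the drug concentration and that the medium supplies all the strain's other requirements.

If only your DNA fails, verify its marker and yeast origin. Integration needs about 1 µg or more of linear DNA with at least 40 bp of homology at each end. For a potentially toxic insert, use a repressible promoter.

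Allow four days at 30 °C, and try electroporation if yields remain poor.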